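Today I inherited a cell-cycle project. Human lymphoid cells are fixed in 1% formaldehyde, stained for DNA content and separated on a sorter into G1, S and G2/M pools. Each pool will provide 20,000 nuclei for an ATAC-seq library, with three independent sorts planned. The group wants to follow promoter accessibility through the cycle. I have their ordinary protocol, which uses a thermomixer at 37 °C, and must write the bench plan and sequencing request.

What matters most happens before the sorter: these cells are crosslinked. Each pool is therefore a bulk sample of fixed nuclei, and I should not simply copy 37 °C. Although 55 °C harms transcription start site (TSS) enrichment in native material, it makes enrichment about half again as high in fixed material. That suits a promoter question, even with a small loss at enhancers.

I cannot assume the benefit is identical in stained, sorted cells, as the supporting evidence is limited. I will start with an extra sort and run both temperatures.

First, I will bring each set of 20,000 permeabilised nuclei to 6.6 µL in PBS with 0.04% BSA. I will add 10 µL 2× Nextera buffer, 0.2 µL 10% Tween-20, 0.2 µL 1% digitonin, 2 µL water and finally 1 µL loaded Tn5.

Next, the tubes will sit still in a thermocycler for 30 minutes at 55 °C, with matched controls at 37 °C.

Each then receives 60 µL of reversal solution, which is 0.067% SDS and 1.33 mg/mL proteinase K in 10 mM Tris, pH 8.5. Now I need the thermomixer, set to 65 °C and 1,000 rpm for 15 hours. Purification, PCR and shallow sequencing follow.

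To decide, I will divide the summit of the aggregate TSS profile by coverage 2 kb out, and inspect our cell-cycle promoters. Beside that I will put the mitochondrial fraction and the fraction of nuclear reads in pooled peaks. I expect little movement in the latter, so a tie there will not put me off.

The sequencing request must allow for heat increasing an already large mitochondrial share, perhaps to half or more. Minimum depth equals nuclear reads wanted divided by one minus that share.

Whichever temperature I adopt applies to every phase and sort. Otherwise I could mistake a technical shift in motif accessibility for cell-cycle regulation.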